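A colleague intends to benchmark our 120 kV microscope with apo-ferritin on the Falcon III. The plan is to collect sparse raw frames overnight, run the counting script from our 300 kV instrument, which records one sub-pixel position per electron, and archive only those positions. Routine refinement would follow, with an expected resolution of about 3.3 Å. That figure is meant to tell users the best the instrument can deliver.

The collection plan is sound, but the borrowed script will undersell the microscope. Centroid positions are reasonable at 300 kV. At 120 kV they waste high-resolution information from events larger than four pixels, which make up around 25% of detections. Archiving only positions would make that loss permanent.

The script needs one extra branch. Once it has found connected events in the thresholded, gain-corrected frames, it should check their area. An event occupying N pixels, with N at least five, should deposit 1/N in every one of them. The others can keep their present positions. Moving large events to their brightest pixel would also help, but by less.

The revised movies should then pass through the entire pipeline, beginning with motion correction. Merely substituting them into a finished refinement gains no more than about 0.1 Å, whereas a complete run can gain about 0.5 Å for a mid-sized complex.

I recommend going ahead with the amended script, keeping the raw frames, and quoting the resolution from the complete run.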